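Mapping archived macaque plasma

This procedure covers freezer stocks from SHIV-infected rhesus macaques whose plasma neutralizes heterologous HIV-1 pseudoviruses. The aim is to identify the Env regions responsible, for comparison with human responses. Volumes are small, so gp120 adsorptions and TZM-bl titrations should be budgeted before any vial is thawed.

1. Reserve plasma for N332-supersite glycan knockouts first. In human HIV-1 infection, some broad plasmas rely on this site although gp120 removes little of their activity. That is grounds for checking macaques, where the pattern may or may not hold.
2. Assay single and double knockouts with their parent viruses, mixing subtypes where possible. A parent-to-mutant ID50 ratio above 2 in four or more backgrounds is a workable sign that cross-neutralization needs these glycans.
3. Cover the apex, gp120-gp41 interface and membrane-proximal external region in the same thaw, because other targets may contribute. Some animals may remain unassigned.
4. Validate adsorption locally, as even human findings vary by laboratory. For a weakly depleted sample, run gp120-bead and control-bead fractions on a pair with a ratio above 2. If the ratio stays above 2, adsorption overlooked N332-dependent activity. If it falls to about 1 along with a reduced parental titer, gp120 captured that activity against this virus.
5. When volume cannot cover everything, drop the adsorption and keep the knockouts, since they test the site directly.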